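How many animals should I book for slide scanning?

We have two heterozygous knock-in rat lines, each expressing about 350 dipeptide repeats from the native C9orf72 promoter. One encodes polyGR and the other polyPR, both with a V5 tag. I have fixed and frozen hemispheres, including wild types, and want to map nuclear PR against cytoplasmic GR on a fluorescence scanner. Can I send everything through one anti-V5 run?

Pilot first, because your PR slides may look like wild type. In comparable mice, long polyPR can escape both tag and repeat antibodies while identically tagged polyGR stains well. The nuclear expectation comes from short, overexpressed repeats. Evidence is narrow, so check your rats directly, starting with the frozen hemispheres.

1. Run RT-qPCR on sequence both lines share, with one primer spanning an upstream exon junction and one in V5, provided the product avoids the repeat. Calculate 2^(−ΔΔCt) against a housekeeping gene and the GR line.
2. Homogenize in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature.
3. Test the supernatant in a sensitive sandwich immunoassay for each repeat, using wild type for background and the opposite line for specificity.
4. Try anti-V5 and anti-PR on a few sections, with GR brain and, ideally, known PR aggregates as the respective positive controls.

Map only signal exceeding wild type. Both stains need accessible epitope, so they can fail together. Positive lysate with blank slides means expressed, location unknown.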